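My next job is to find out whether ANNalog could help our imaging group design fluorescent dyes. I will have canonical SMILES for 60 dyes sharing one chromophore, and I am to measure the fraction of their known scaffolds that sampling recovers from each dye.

A quick low score could blame the model for my input format. On orexin-2 antagonists, ANNalog recovers about four times as many scaffolds in sampling when the core is written first, and more when it is forced as the decoder's prefix. Dyes are very different, so I need to check that this carries over.

On three dozen dyes, I'll compare canonical, randomised chromophore-late, chromophore-first and forced-chromophore runs at 5,000 samples per input. I'll score recall and chromophore retention, then judge the model on whichever format does best.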